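An inhibitor that touches two processes feeding one measurement gives a distorted picture of its nominal target.

Bacteria both make and consume hydrogen sulfide. Aminooxyacetate is added to stop production, but it can increase the gas given off, probably because it disables consuming enzymes that use the same cofactor as its target.

Mouse heart cells should reset sooner after firing when their lingering sodium current is blocked. With the selective drug eleclazine, they do. With ranolazine they reset later, probably because it reaches additional currents. In neither field does the label predict the result.

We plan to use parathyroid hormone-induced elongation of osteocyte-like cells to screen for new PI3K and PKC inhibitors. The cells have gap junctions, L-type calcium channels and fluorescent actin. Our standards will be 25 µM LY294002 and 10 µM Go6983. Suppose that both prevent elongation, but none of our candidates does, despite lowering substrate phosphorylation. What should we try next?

The assay's link to each kinase rests on one standard, whose other actions could be what moves the readout.

| Drug | Intended target | Suspected extra target |
|---|---|---|
| Aminooxyacetate | Sulfide production | Sulfide consumption |
| Ranolazine | Late sodium current | Other currents |
| LY294002, Go6983 | PI3K, PKC | L-type channels |

In the first two rows, the expected effect is reversed, which attracts attention. Here it would be mimicked, so the standards look sound and good candidates get discarded.

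Both standards reportedly affect L-type channels, and that one action could falsely tie elongation to two kinases. Replicates, viability tests and phosphorylation blots cannot detect the mistake. Next, try established, unrelated inhibitors: a PKC pseudosubstrate and up to 1 µM wortmannin, replenished so that phospho-Akt stays down. Test the activator PMA without hormone, and titrate nifedipine and diltiazem, regarding high-dose block as provisional. If a kinase stays suppressed while the cells still elongate, screen for its inhibitors by substrate phosphorylation instead.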